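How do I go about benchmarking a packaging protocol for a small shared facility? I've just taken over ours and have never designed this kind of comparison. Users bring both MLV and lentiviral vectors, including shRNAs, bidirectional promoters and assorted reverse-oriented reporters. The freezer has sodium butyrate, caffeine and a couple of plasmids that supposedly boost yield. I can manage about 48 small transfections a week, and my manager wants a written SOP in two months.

I'd fix one baseline protocol, test changes against it on a small vector panel, and judge them by functional titer. Use a standard GFP vector for each of MLV and lentivirus, plus one shRNA, one bidirectional and two reversed constructs, all with constitutive fluorescent markers if possible.

Start with low-passage, mycoplasma-free 293Ts at 70 to 80% confluence in six-well plates, using 2.5 µg DNA and 7.5 µg PEI per well. A 4:3:1 mass ratio of transfer, matching packaging and VSV-G plasmids is reasonable. Change medium after 16 hours and harvest at 48. Titer on one cell line by flow at 72 hours, using wells that are 2 to 20% positive. Titer is cells at infection times fraction positive, divided by supernatant volume.

Spend two weeks measuring baseline variability and adjusting DNA ratios, then three on additives. Six vectors under eight conditions fills a week, so replicate across weeks, always including the baseline, and compare log titers within each run. Titration will be your bottleneck, at about 150 wells weekly.

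Try butyrate at 2 and 5 mM and caffeine at 2 and 4 mM from the medium change, and each booster at 10% of the DNA. Baseline and an empty-plasmid control complete the eight. Sequence the boosters first, since their identity predicts where they'll help. Suppressors of double-stranded RNA responses, such as B2 or PKR inhibitors, are most promising for reversed and bidirectional cassettes, while Tat mainly helps vectors driven by the HIV LTR. If a reversed construct already prevents double-stranded RNA with an intron carrying an antisense polyadenylation signal, omit B2 by default. It then has little to rescue and can lower ecotropic MLV titer, though you'd need to test whether that holds with VSV-G. Adopt only changes that give at least twofold gains across three runs without harming target cells.

Use week six to confirm the winners in 10 cm dishes, week seven to have a colleague follow your draft unaided, and week eight to revise. The SOP should give one default, exceptions by vector class and pass criteria. Freeze a large batch of reference virus now and include an aliquot in every titration, so you can tell production failures from assay drift.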